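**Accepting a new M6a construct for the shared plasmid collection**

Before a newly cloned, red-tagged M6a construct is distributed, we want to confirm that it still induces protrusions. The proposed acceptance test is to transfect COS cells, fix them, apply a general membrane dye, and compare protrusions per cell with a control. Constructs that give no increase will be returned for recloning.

A quick count with DiI could send a working construct back for recloning. DiI-C18 marks only portions of the tubules on fixed M6a-expressing cells, so induced protrusions may look short or go uncounted.

1. **Score the red tag.** It shows the stretches that DiI misses. Count protrusions longer than 5 µm, using one rule for all dishes.

2. **Transfect a red membrane control that induces no tubules.** Match expression and surface delivery, so that protrusions are comparably visible in the two groups.

3. **Record about 5–10 live cells per group.** Expose for thin protrusions, take several frames and save the positions. These images are your only record of anything that fixation removes.

4. **Fix in 4% paraformaldehyde for 30–60 minutes.** Do this before adding any antibody. Live tubules collapse within tens of seconds with one anti-M6a antibody, although another is said to spare them.

5. **Add a common stain only if you need one.** Use NBD-C6-sphingomyelin at 5 µM in PBS for 1–3 hours at room temperature. It labels tubules out to their ends, but its reliability for counting is not established.

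6. **Return to the saved cells and trace each channel separately.** This keeps the tag from guiding your eye in the dye image. Discard any stain that fails to show tagged protrusions or their tips.

7. **Compare the live and fixed tag tracings.** M6a tubules can be seen after fixation, but that does not show that all are intact. If number or length falls in either group by more than retracing error and normal change between frames, run the test on both groups live, with fast, gentle imaging. Otherwise, fixed dishes will do.

8. **Decide from the tag counts.** Accept the construct if it reproducibly gives more protrusions than the matched control.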